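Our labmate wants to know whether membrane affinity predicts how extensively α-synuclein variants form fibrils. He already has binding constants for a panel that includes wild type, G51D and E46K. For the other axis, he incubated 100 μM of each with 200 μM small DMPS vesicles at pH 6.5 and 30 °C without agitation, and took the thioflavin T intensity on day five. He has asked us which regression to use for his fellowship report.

The regression should wait, because day-five intensities may have the variants in reverse order. G51D can show nothing for about eight days, and E46K can pass through intermediate plateaus before a last rise at around two weeks. Either may then give upward of 50 times the wild-type fluorescence, enough to change the sign of a correlation. He should rebuild that axis first.

Above all, he needs 400 h or more for every variant, with the reader programmed to measure three times an hour for 600 h. The plate should be nonbinding and foil-sealed, with 0.01% sodium azide in the wells. A fixed gain that puts wild type's plateau within the bottom 1% of the scale will leave room for the brightest samples.

Alongside these wells, he should prepare others to sacrifice for circular dichroism and electron microscopy at 200, 400 and 600 h, with a time-zero spectrum for reference. Fibril width and β-sheet content can increase during a fluorescence plateau.

Once past 400 h, he can consider ending the readings if all variants have climbed and flattened. One workable guide, not yet validated, is to take 12 h medians across each well's final 100 h and require their range to be less than 5% of its whole rise, counting afresh after any further increase. Wells unresolved at 600 h need more time or a label of still rising or not detected.

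Next, he should examine single traces on a logarithmic scale, tabulate each transition's midpoint and height, and compare rankings at several identical times. Late signals need support from separate purifications, increased β-sheet signal around 218 nm and visible fibrils. Repeats will also test the expected timings, which rest on one laboratory's work.

Finally, his question concerns amount, and a 50-fold brightness gap can correspond to only about double the β-sheet. He should measure residual soluble protein, calculate the converted fraction as 1 − soluble/total, and plot that against affinity, stating the incubation time.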